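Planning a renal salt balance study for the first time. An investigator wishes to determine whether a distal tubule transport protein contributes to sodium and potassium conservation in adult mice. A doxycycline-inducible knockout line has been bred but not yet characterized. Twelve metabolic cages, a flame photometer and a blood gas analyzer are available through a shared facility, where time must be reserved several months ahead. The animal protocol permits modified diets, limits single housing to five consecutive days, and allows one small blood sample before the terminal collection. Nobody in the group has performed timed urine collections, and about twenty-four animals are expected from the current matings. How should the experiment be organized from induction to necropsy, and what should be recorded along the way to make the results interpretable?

Compare about twelve knockouts with twelve littermate controls during dietary restriction, using two cohorts balanced for genotype and sex. Book the cages now, including a practice session and a later fallback slot, and check whether twenty-four means usable genotypes or total pups.

1. At eight weeks, give everyone doxycycline, typically 2 mg/mL in 2% sucrose for two weeks, protected from light. Plan collections about five weeks after starting, since stable tubular transporters can outlast their mRNA by weeks. Consider a booster on days 28 to 30.
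2. Your protein may clear sooner or later, so check spare pairs at roughly two, four and five weeks. Blot cortex and medulla separately and co-stain with a distal marker, aiming for about 90% loss in that segment. Rehearse urine collection before committing the main cohorts.
3. Introduce the matched control diet during group housing. Take the survival blood sample at least a week before caging.
4. Use the five cage days for two of acclimation, one of baseline and two on sodium-deficient diet (about 0.02% sodium or less). Split the first restricted day into shorter collections, since wasting can be transient.
5. Test potassium restriction separately, after group-housed recovery if the protocol permits another session, or in later litters.
6. Finish on the test diet. Collect blood under consistent anesthesia for gases, electrolytes, hematocrit and aldosterone, avoiding hemolysis. Freeze one kidney and fix the other to confirm protein loss.

At the same time daily, record weight, food and water intake, urine volume, sodium, potassium and creatinine, plus any spillage. Report daily excretion against intake, and agree on weight-loss endpoints beforehand. Collecting under mineral oil limits evaporation, and gel food keeps crumbs out of the urine.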